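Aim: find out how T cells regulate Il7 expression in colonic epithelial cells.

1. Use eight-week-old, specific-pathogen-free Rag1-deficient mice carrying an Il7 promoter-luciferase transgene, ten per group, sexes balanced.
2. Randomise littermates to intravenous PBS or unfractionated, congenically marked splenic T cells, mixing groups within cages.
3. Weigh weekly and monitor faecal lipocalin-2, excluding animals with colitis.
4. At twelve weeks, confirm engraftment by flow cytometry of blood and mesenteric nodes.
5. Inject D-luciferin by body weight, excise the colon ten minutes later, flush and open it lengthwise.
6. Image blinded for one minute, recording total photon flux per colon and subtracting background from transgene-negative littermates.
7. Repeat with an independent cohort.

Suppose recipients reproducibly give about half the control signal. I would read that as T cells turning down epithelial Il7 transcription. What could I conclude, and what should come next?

Total photon flux from a colon depends on how many cells express the reporter, how much luciferase each contains, and how efficiently light is produced and escapes. Reading a halved signal as reduced transcription requires the other factors to be alike in both groups.

Several possible differences are reasonably covered. Mixing littermates within cages limits microbiota differences. Unfractionated T cells include regulatory cells, and weight and lipocalin-2 monitoring make destructive colitis an unlikely explanation. Dosing luciferin by weight and imaging opened tissue at a fixed time reduce differences in delivery and absorption. Transgene-negative littermates correct for background, although they reveal nothing about how much tissue is emitting.

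The amount of epithelium is the unresolved difference. Rag1-deficient mice lack the lymphocytes that normally consume much of the available IL-7, and their epithelium has adapted to life without T cells. Restoring those cells could change epithelial proliferation, survival and composition, whether by consuming IL-7 or supplying other signals. Over twelve weeks, the lining renews many times, so recipients could end up with shorter crypts or fewer Il7-expressing cells without any colitis. Findings on whether restoring T cells shrinks the epithelium in this way vary between laboratories. Half as many expressing cells, each transcribing normally, would give the same result, and a second cohort would reproduce it. Dividing by colon weight would not settle this, because muscle and incoming lymphocytes contribute mass. Stromal and lymphatic cells can also express Il7, so the lost light need not be epithelial.

It is safe to conclude that T cell transfer lowers total colonic reporter output, but attributing this to epithelial transcription carries a substantial risk of mistaking cell number for gene regulation. Two additions should precede mechanistic work. First, quantify epithelial and reporter-positive cells in sections, alongside crypt depth and colon length. Second, measure endogenous Il7 RNA, including unspliced transcript, in equal numbers of sorted epithelial cells. Less transcript per expressing cell would support repression, whereas fewer expressing cells with unchanged output would point to altered epithelial growth or composition.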